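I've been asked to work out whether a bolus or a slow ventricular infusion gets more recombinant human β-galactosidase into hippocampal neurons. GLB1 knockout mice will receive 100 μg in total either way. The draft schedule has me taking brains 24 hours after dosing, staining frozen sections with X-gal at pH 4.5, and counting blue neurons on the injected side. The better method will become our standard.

At 24 hours I could be comparing zero with zero. After a single dose, staining at that point surrounds vessel-like structures, and neurons show up at 48 hours. Early blanks wouldn't mean either method had failed. Still, that timing was judged from pictures without counts, and a prolonged infusion might behave differently. I'll first collect two or three mice per method at each of 24 and 48 hours, staining everything together with a neuronal marker and wild-type and untreated knockout controls. I'm pencilling in 48 hours for both arms, subject to that pilot.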